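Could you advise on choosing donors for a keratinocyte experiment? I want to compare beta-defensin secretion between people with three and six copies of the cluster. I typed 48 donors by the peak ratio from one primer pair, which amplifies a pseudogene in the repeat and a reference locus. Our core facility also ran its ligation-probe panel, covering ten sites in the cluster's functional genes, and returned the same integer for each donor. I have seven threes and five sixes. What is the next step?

The matching ten-site probe panel is what settles your donor assignments. Used alone, your PCR could miss a copy with a variant under a primer, so that a true four looked like a convincing three. The probes bind elsewhere in the repeat and would have counted that copy, leaving your PCR result one lower. They agree for every donor, so no further genotyping is needed. Record the counts as three and six copies, cite both measurements, and start the cultures, processing the two groups side by side.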